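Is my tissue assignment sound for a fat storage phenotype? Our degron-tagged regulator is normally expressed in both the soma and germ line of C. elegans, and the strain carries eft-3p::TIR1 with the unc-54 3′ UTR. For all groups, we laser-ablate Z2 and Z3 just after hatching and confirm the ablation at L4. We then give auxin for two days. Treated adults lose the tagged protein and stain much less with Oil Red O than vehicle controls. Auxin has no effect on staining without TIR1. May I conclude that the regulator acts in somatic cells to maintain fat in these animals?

**Best answer:** First ask whether any germ cells contained the target during treatment. In your experiment none did, because Z2 and Z3 give rise to the entire germ line and you removed them before adding auxin. So yes, your conclusion stands.

The question matters in intact worms. There, eft-3p::TIR1 can substantially degrade a germline protein despite its somatic design, making an effect that starts in germ cells look somatic. Assigning the site then takes germ cell measurements of the target, plus a comparison of sun-1p::TIR1 with drivers for individual somatic tissues. Support for the problem is thin and experience differs among labs, so anyone using intact animals should check their own target under their own exposure.

You have no germline pool to lose, and all your groups had the same operation, so ablation alone cannot explain the difference between them. Compare staining between auxin and vehicle groups as usual, with the strain lacking TIR1 alongside. State that the regulator is needed in the soma to maintain fat in germline-ablated adults. No additional driver is required for that statement.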